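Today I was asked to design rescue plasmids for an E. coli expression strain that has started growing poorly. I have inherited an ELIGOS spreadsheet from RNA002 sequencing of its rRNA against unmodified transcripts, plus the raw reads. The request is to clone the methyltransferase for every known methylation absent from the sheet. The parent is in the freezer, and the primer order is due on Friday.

My cloning list depends on which absences mean anything, so I need to ask whether wild type would give a call at each position. This workflow normally misses the three m5C sites, m4Cm1402 and m6A1618. Following the request literally could have me restoring marks that were never lost.

I cannot strike off m6A altogether, though. A2030 normally shows up, so a blank there would suggest reduced RlmJ methylation, whereas a blank at A1618 tells me nothing about RlmF.

That ranking is provisional, since other labs have had mixed results. I will check it by sequencing the parent and processing both strains alike. My starting cutoffs will be an odds ratio of at least 2.5 and an adjusted P no higher than 0.00001, tuned on known parental sites with five bases of leeway each way.

For well-covered sites called only in the parent, I will plot error rates. Transcript-like or intermediate rates keep a gene on my list, while parental rates suggest a cutoff problem. If rlmJ survives, I will sequence it with its promoter and confirm A2030 by SELECT. The blind spots need mass spectrometry.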